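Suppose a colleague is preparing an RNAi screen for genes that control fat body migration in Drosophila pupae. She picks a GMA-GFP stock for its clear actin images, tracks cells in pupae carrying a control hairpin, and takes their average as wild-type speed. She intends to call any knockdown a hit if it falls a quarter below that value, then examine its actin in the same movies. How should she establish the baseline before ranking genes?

The weak step is accepting the stock on appearance. GMA-GFP can alter speed in these cells while showing actin clearly, so her baseline may not be wild-type speed. Sharing the reporter across all crosses keeps them comparable, but doesn't guarantee that a knockdown has the same effect without it. Utrophin-GFP can also shift the baseline.

She should build the screening stock with Lsp2-Gal4, NLS-mCherry and UAS-LifeAct-GFP, a reporter that can leave speed in this tissue detectably unchanged from normal by no more than measurement uncertainty. Her own line still needs testing.

To do that, she should raise control-hairpin siblings with and without LifeAct-GFP at 25°C. Starting 16 hours after puparium formation, she should image one body region every 5 minutes for 3 hours, correct the nuclear tracks, and average those lasting 1.5–3 hours within each pupa.

The confidence interval for the difference should lie within a margin well below her 25% cutoff, with more pupae added if needed. If it does, she can start screening. If speed shifts, she should screen with nuclei alone and examine the hits with phalloidin.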